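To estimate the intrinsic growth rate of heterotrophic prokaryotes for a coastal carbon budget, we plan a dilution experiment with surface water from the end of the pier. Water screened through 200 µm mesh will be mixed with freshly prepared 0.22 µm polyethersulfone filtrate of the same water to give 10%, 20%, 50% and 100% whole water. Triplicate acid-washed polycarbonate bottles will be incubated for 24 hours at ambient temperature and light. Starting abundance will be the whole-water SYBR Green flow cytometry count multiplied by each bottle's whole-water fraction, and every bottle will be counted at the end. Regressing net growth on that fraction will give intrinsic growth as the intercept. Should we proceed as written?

We calculate each growth rate as the logarithm of a final count over an assumed starting count. The cytometer registers stained particles whatever their origin, so any cell present at the start but missing from our calculation will look like growth.

Our calculation assumes the filtrate contains no cells. Yet some small marine prokaryotes pass 0.22 µm membranes, and preparing the filtrate freshly only limits their regrowth. Suppose, for illustration, that it retains 2% of the original abundance. Our 10% bottle then starts at 0.10 plus 0.90 times 0.02, or 0.118 of whole water. That adds about 0.17 per day to its apparent growth, and 5% passage would add about 0.37. The undiluted bottle gains nothing.

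So the error rises with dilution, just as release from grazing would. We could obtain a convincing negative slope and an inflated intercept, with an error that matters against coastal growth rates of a few tenths to around one per day. Triplicates would share the bias, and final counts alone could not separate it from real growth. We do not know the passage for this water and filter, so we cannot assume it is negligible.

Other things also stain. Free viruses are generally much dimmer than cells, and cyanobacteria can largely be separated by pigment fluorescence, so ordinary gating handles both. Acid-washed polycarbonate limits contamination, and 24 hours keeps confinement effects modest. Viruses do pass into the diluent, which means our intercept remains net of viral losses, but that is a standard limit on what this design measures.

The assumed starting abundance carries a real risk of overstating growth, and hence carbon demand, so we should not proceed as written. We should count every bottle immediately after mixing, with the same staining and gates as at 24 hours, and calculate growth from those measured pairs. We can still regress on whole-water fraction, since that sets grazer dilution.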